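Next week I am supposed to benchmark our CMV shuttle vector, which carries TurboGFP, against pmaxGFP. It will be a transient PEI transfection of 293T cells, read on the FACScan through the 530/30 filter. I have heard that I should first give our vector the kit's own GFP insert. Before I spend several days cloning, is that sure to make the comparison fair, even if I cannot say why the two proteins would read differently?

Yes, it takes the reporter out of the comparison. In transiently transfected 293T cells, TurboGFP gives lower brightness and fewer positives than the kit GFP, so our shuttle would start with a handicap unrelated to its backbone. The kit protein might form stable aggregates or suit the filter better, but I don't need to settle that. Once both plasmids encode the same protein, they share whichever property matters.

What the swap cannot promise is a tie. A trailing vector can come out about level once the inserts match, but backbones also have real differences, and those are what I am being asked to find.

So I will copy the exact GFP insert from pmaxGFP into the shuttle, then transfect the new construct, pmaxGFP and a nonfluorescent plasmid on one plate. At 48 hours I will gate intact cells, set the cutoff on the nonfluorescent well, and record percent positive and the mean intensity of positives. I will judge the shuttle on those numbers, and follow up any remaining shortfall starting with its promoter and intron.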